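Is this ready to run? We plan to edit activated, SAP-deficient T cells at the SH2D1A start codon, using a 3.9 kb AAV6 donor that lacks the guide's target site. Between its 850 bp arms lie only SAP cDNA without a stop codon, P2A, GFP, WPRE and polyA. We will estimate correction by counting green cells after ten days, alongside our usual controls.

People often fear that Cas9 will recut the insert, but your donor removes its target.

You are letting a marker speak for a protein, which exaggerates success if the marker can appear while the protein fails. That can happen at this very locus when GFP has its own promoter downstream of the cDNA. Many cells turn green with essentially no SAP, despite an intervening polyA, possibly because the native promoter is suppressed.

Your insert contains no promoter. The native one drives a single message, and ribosomes translate SAP before they reach GFP. In T cells edited at SH2D1A, this P2A layout gives normal SAP levels and closely matching positive fractions. Go ahead, and use the green fraction as your estimate of correction.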